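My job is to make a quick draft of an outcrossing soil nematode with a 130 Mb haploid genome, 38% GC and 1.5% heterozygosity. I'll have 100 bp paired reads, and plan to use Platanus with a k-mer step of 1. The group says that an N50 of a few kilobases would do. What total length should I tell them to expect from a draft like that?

Answering 130 Mb would assume that breaking something up conserves its amount. Yet this input holds two slightly different copies of each region, and the output is supposed to hold one. A reconstruction that can't reconcile the copies probably emits both, and closely spaced differences may create still more routes through the same stretch.

Here the copies are the worm's alleles, so low contiguity could bring surplus length. The group might take a generous total as proof that everything is there, although shattered nematode assemblies can lack 5–10% of the genome. The evidence on size is narrow, but an excess of about half is plausible, which means nearly 195 Mb, with most of the extra in pieces under 1 kb.

I'll tell them that a shattered draft is likely to be both inflated and incomplete, and that discarding small pieces won't restore what's absent. Because one notch in a setting can decide the outcome, I'll run steps 1, 2 and 3. For each, I'll map the reads back, remove duplicates, and calculate depth and SNPs per base. An expanded run should fall below the depth and heterozygosity expected from the raw k-mer spectrum. I'll hand over a contiguous run that matches those expectations and comes close to 130 Mb.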